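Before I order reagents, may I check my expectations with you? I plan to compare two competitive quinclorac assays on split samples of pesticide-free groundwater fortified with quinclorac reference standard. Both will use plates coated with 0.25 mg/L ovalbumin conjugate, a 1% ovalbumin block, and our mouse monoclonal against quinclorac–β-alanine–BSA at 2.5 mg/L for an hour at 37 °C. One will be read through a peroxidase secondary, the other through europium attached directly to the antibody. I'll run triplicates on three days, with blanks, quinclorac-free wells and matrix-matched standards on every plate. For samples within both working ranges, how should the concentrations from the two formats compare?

Both readouts respond to how much monoclonal remains on the coated conjugate after competition and washing. Quinclorac lowers that amount, and the label only changes how you see it. Without quinclorac, your groundwater should give the full signal of the matrix-matched zero wells in either format.

A related compound such as quinmerac could, if the antibody recognised it, lower the signal and be counted as quinclorac. It would need to be present at a comparable concentration, or a much higher one if it bound weakly. Your water is pesticide-free and receives only reference standard, so there is no credible source. Because the antibody is shared, cross-reactivity would also affect both formats similarly.

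Groundwater salts, metals or pH could alter binding or disturb the europium chelate, which meets the sample directly. To bias the concentrations, though, they would have to act differently on samples and standards, and your matrix matching prevents that. Likewise, any affinity change from labelling, or amplification by the secondary, is absorbed into each format's own calibration curve.

You should therefore expect the two formats to give essentially the same concentrations, close to the fortified values. Plotting one against the other should give a slope near one and an intercept near zero, with individual results agreeing to roughly 10–20% and more scatter towards the ends of the ranges. The europium format may have a lower detection limit or a different curve midpoint, but that should not shift results within the shared range. I would order as planned.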